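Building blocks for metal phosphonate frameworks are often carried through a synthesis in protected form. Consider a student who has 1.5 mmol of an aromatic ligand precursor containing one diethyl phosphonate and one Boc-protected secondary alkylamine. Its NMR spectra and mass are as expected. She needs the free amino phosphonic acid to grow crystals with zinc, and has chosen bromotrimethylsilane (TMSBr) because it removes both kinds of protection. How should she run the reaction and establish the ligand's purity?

She must provide for the two equivalents of ethyl bromide that ester cleavage leaves in solution. This by-product can alkylate the liberated amine at room temperature. Withholding base is unreliable protection, because the anhydrous reaction may generate too little acid to protonate the nitrogen fully. Once formed, the N-ethyl compound is likely to accompany the ligand through extraction and desalting.

The remedy is to have 3-mercaptopropyl silica and triethylamine present together from the outset. The base is thought to help the bound thiol consume ethyl bromide, whereas base alone could increase amine alkylation.

1. Calculate the silica mass as mmol of substrate times thiol equivalents, divided by loading. Use three to four equivalents. For four equivalents at 1.2 mmol/g, this batch needs 5.0 g.
2. Slurry the dry silica, substrate and 6.0 mmol of triethylamine in dry acetonitrile under nitrogen in a fume hood.
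3. Introduce 12 mmol of TMSBr dropwise at 0 °C, then let the mixture reach room temperature.
4. Monitor quenched samples by LC-MS until Boc and both ethyl esters are gone, allowing up to about two days. Silica consumes some TMSBr, so replenish it if progress stops.
5. Filter, rinse with acetonitrile and concentrate. Hydrolyze the residue in aqueous methanol for an hour, and wash the silica with aqueous methanol to recover retained ligand.
6. Desalt by ion exchange or reversed-phase chromatography.

One phosphorus signal does not establish purity. Both the N-ethyl compound and the monoethyl ester weigh 28 units more than the ligand, but their methylene protons appear near 3.2 and 3.9 ppm respectively. Record this spectrum after desalting, since triethylammonium resembles an N-ethyl impurity.

Experience is confined to one family of piperidines, and whether both additives are essential is unsettled. Rehearse on a small portion, using more thiol and less time if alkylation appears. If a small run without additives shows none, they can be omitted.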